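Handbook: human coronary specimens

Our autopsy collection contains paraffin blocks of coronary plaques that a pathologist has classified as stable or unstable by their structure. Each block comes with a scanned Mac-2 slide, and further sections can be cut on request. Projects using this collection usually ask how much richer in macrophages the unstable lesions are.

A quick comparison of the scans could understate the difference, because Mac-2 tends to miss a larger share of macrophages in unstable plaques.

1. Request fresh sections and quantify macrophages by CD68, which captures cells that Mac-2 overlooks.
2. Label Mac-2 and nuclei alongside it, so that individual cells can be scored throughout each lesion.
3. Record each donor's double-positive count divided by the CD68-positive count as a separate result, since it reflects phenotype.
4. Avoid published correction factors. Human evidence is limited, and your antibody may miss a different share.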